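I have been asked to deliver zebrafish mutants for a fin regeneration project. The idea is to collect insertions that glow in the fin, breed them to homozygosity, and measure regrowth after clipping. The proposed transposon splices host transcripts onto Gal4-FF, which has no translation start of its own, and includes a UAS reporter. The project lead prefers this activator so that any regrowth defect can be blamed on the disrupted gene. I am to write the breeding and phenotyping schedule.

Every date on this schedule assumes that I recover glowing lines, and this vector may give me none. Gal4 will be a fusion made at the host gene's level, which probably leaves the attenuated form undetectable. I would learn that only after months of rearing.

I will propose Gal4-VP16. The lead's caution is understandable, but toxicity from overexpression has not translated into obvious defects in fusion traps. I can still check regrowth in fluorescent heterozygotes against noncarrier siblings.

Only one backbone supports this preference, so week one at the injector will test ours. Both activators get about 25 pg of plasmid, plus or minus 25 pg of transposase mRNA, followed by identical imaging at three days. I need dark embryos without transposase and nearly all showing some signal with it, 20–30% strongly. If Gal4-FF is fainter, it goes no further.

Then I will raise the brightest 20–30%, allowing seven founders per Gal4-VP16 line and more for fin patterns. Before interpreting regrowth, I will confirm each fusion and measure wild-type transcript in homozygotes, since up to roughly 30% can remain.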